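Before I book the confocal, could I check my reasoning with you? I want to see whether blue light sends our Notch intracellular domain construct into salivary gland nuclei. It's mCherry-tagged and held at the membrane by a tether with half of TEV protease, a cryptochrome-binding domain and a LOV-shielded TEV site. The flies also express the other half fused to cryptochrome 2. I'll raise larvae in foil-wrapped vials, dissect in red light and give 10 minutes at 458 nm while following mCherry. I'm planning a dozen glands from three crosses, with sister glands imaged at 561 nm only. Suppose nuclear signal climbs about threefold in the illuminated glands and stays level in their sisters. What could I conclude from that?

Your construct spends days in a dark larva alongside the other protease half, so occasional encounters while the LOV cage is briefly open could release some NICD. That would raise the starting nuclear signal in both sisters. To explain your result, though, dark cleavage would have to accelerate only in the illuminated gland, just as you turn on the laser. Level sisters argue strongly against that, and a threefold rise shows that a releasable pool remained.

Next, the gland experiences dissection, mounting and a wait in medium. Neither red light nor 561 nm appreciably excites cryptochrome 2 or LOV, so it should arrive unactivated, provided you avoid white light when finding it. Its sister shares the same handling. At 458 nm, the cage opens and the partners bind within seconds, after which cleavage and import can proceed over minutes.

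The blue exposure itself is the one thing the sisters do not share. Could it damage cells or alter mCherry enough to mimic import? Ordinary activation powers are unlikely to triple nuclear fluorescence, and bleaching would lower it. A rise in nuclear relative to membrane signal, collected under 561 nm excitation in intact cells, would rule out general brightening.

You could conclude that blue light drives your tagged NICD into salivary gland nuclei, most plausibly through the intended TEV cleavage, so go ahead and book. The result would not establish zero dark leakage or activation of Notch targets. Those claims would need, respectively, a comparison with glands lacking the cryptochrome half and a transcriptional readout.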